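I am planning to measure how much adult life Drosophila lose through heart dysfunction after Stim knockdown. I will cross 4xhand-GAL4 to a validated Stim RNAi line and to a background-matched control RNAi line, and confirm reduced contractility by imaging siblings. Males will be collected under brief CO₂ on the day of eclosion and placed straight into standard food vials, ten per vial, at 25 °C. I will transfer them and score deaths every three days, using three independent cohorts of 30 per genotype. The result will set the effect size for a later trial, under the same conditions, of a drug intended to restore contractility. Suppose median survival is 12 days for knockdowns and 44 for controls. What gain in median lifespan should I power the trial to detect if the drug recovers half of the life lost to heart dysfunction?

Half of the 32-day gap is 16 days, but that is the right target only if heart dysfunction causes the whole gap. The matched RNAi control makes genetic background an unlikely explanation, and three cohorts with scoring every three days can easily resolve a difference this large. Imaging will establish that the heart is impaired, though it cannot tell you why the flies die.

The driver matters here because hand regulatory sequences are also active outside the heart tube, including in pericardial cells and the wing hearts. Wing hearts are small muscular pumps that clear cells and fluid from the newly expanded wings, allowing their two surfaces to bond. If Stim knockdown weakens them too, your males could have blistered or poorly matured wings. Such flies can become stuck in moist food, and yours go straight into food vials on the day of eclosion. Brief CO₂ should be harmless to controls, but equal handling does not ensure equal risk. At a check three days later, a trapped fly would simply be counted as dead.

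Those deaths would inflate the apparent cardiac cost, and a drug that restores adult contractility would not be expected to repair malformed wings. Suppose, for illustration, that knockdowns protected from trapping lived 36 days against 44 for controls. At most eight days would then be attributable to the heart, and half would be four. A trial sized for 16 days could easily miss that benefit, especially in ordinary vials where flies might be trapped before the drug could help.

I cannot tell how large this effect is, but it is plausible enough that I would treat 16 days as an optimistic ceiling and would not power on it. First add groups of both genotypes with their wings clipped at collection, and check all vials daily for trapped flies. Then power for no more than half the gap between the clipped groups, and run the drug trial with that same handling.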